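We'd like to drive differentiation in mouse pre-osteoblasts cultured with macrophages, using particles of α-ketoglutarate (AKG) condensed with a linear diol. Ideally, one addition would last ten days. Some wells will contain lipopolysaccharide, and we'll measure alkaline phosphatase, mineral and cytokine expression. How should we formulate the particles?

Start with what remains after the AKG is released. Anything used to link a drug into a polymer is eventually delivered too, and can work against the drug. Here the linker is your diol. Aiming for ten days might lead you to 1,10-decanediol, but its particles suppress differentiation and amplify cytokine expression in stimulated macrophages, probably partly through diol toxicity. AKG would look harmful on both counts.

Let tolerability decide, even if you must dose again. Particles from 1,8-octanediol promote differentiation and barely change those cytokines. React it 1:1 with AKG at 120 °C under vacuum for 36 hours. Probe-sonicate the emulsion for two minutes, since smaller particles work better, and titrate around 20–30 µg per well in 24-well plates. Before combining the cells, check free diol and finished particles on each type, testing macrophages with and without lipopolysaccharide.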